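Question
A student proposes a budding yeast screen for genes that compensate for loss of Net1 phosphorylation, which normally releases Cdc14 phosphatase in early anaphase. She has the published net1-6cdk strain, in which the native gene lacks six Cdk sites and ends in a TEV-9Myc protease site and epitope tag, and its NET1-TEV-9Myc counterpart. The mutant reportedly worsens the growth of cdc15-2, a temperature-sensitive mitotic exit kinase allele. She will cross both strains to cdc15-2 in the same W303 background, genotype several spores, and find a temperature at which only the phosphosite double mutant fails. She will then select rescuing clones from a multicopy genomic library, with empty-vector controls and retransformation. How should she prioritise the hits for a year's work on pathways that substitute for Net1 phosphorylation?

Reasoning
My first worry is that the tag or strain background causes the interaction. Using W303 throughout and checking several spores deals reasonably with background. Does the tagged counterpart deal with the tag? It shows that tagged Net1 with its Cdk sites intact supports growth of cdc15-2. The strain that fails has both the substitutions and the tag, and she has no strain with the substitutions alone. So her comparison cannot tell a phosphorylation defect from one that needs both changes in the same protein.

That is a credible alternative. Nine Myc repeats and a protease site add over a hundred residues to the protein that holds Cdc14. Normal Net1 might tolerate them while a version altered at six sites does not, and choosing a temperature at the edge of viability would magnify the difference. Every mutant spore inherits the tag. Plasmids that relieved such a defect would beat empty vector and retransform perfectly, so nothing later in her plan would warn her.

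I can't tell from these strains whether the untagged interaction would persist, vanish or reverse, and finding out costs weeks against a year. I would have her rank nothing yet. She should put only the six substitutions into native NET1, sequence the gene, cross to cdc15-2, and spot double mutants beside single-mutant siblings at temperatures on both sides of the growth limit. She should screen, in that untagged strain, only if it still grows worse.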